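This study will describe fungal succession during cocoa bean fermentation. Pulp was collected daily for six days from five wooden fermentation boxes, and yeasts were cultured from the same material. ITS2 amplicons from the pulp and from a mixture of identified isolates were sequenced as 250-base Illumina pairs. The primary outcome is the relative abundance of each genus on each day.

The customary choice would be to run DADA2 on essentially untrimmed reads, preserving ITS2 length variation. However, read quality can fail abruptly in certain taxa, including the yeast Meyerozyma. Their pairs are rejected or cannot merge, which could erase a whole stage of the succession.

We will therefore trim each read by quality before filtering. Once primers and read-through are removed and quality profiles reviewed, all libraries will undergo Trimmomatic SLIDINGWINDOW:5:20 in paired-end mode. Pairs retaining both mates will enter filterAndTrim (truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2, minLen=50). Error rates will be learned from that output before denoising and merging, and retention will be reported against raw counts.

Support for this approach comes from ant gardens and simple mocks, so its value in cocoa needs checking. A parallel analysis will omit window trimming. For each genus and sample, we will report both counts and log2(trimmed relative abundance / untrimmed relative abundance), listing newly detected genera separately. Both analyses will be checked against the cultures and isolate mixture. Should long amplicons lose their overlap, we will also analyze forward reads alone.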